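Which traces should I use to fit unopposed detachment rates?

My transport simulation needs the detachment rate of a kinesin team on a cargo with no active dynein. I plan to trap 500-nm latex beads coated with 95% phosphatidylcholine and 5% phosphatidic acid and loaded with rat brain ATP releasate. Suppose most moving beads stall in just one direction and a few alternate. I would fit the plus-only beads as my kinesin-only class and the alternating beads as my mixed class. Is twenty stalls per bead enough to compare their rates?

Sorting beads by one continuous recording is the usual approach, and it will put many mixed beads in your kinesin-only class. Beads of this kind usually pull one way throughout a placement, yet about half pull the opposite way after one release and return. Twenty stalls improve the rate estimate without establishing what is on the bead, so fix the classes before fitting.

1. Wash the beads. With soluble motors around, a bead might gain or lose motors while you are classifying it.
2. Record its stalls and their direction on a polarity-labeled microtubule.
3. Move it up until it is clear of the microtubule and coverslip.
4. Turn the trap off briefly, then retrieve the same bead.
5. Put it back on the same microtubule after a few seconds and record again.
6. Put any bead that has pulled both ways in the mixed class, along with all its traces, including those that looked purely plus-directed.
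7. A bead that remains plus-directed may still have dynein, so try more placements first. Measure that evidence in placements instead of stalls. Their independence is untested, so don't convert the count into an exact probability of absence.

For a separate comparison with dynein inhibited, treat an aliquot with 20 μM ciliobrevin D for 5 min on ice, alongside a DMSO control. With brain motors, this makes motion almost entirely plus-directed while preserving the motile fraction. Don't use kinesin tail peptide to get the matching dynein data, because it locks beads to the microtubule.

Within each force range, estimate the rate as the number of detachments divided by the time spent pulling in that range, and bootstrap by bead. Fit the plus-end events from mixed beads separately from those of beads that stayed plus-directed through every placement. Use the latter for your simulation, labeled "no dynein detected" with the placement count.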